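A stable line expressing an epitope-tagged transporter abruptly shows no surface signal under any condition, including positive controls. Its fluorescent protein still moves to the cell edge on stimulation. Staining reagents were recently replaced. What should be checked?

Check the new staining reagents first, especially whether the secondary antibody matches the primary. The fluorescent protein still moves, so expression and trafficking are probably intact, and an abrupt loss in every condition points to detection.

In order of likelihood, I would look for these faults:

1. The antibodies no longer match. Confirm that the primary recognises your tag and that the secondary recognises its host species and isotype. A switch from mouse to rabbit or rat primary is easily missed.
2. The fluorophore has changed. Check that it suits the laser and filters, and image a drop of diluted secondary to confirm that it is detected.
3. The primary is unsuitable, too dilute or inactive. A different clone may work on blots but not on intact cells, and stock concentrations vary. Return to the original clone and titrate around 1 to 10 µg/ml, or request another lot.
4. The fixative or block has changed. Strong fixation or glutaraldehyde can mask the epitope, so use fresh 4% methanol-free formaldehyde for 10 to 15 minutes. Avoid blocking with serum from the primary's host species, which mops up the secondary.

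The quickest test is one small plate of stimulated cells, crossing old and new primary with old and new secondary. Borrow working antibodies if the old ones are gone. Include a secondary-only well and a set permeabilised with 0.1% saponin, where the large internal pool should stain brightly and overlap the fluorescent protein.

If signal follows one reagent, replace it. If only permeabilised cells stain, the antibodies work, so try labelling live cells on ice for an hour before fixation. If nothing stains, test a known tagged sample and check the imaging channel.

Only if proven reagents work on other cells would I suspect the line, in which case thaw an early vial and confirm it carries the tagged construct. Keep the failed plates in PBS at 4°C in the dark, as they can often be restained.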